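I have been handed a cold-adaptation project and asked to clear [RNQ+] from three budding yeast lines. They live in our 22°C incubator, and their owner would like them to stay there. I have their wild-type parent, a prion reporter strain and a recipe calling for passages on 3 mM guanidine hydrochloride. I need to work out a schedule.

The natural first move is to streak everything on the recipe's plates and carry on if something grows. But I need single colonies, and a streak could flatter the conditions. A concentration that barely matters at 30°C can keep diluted wild-type cells from forming colonies at 22°C. Blank plates wouldn't tell me that these lines need Hsp104.

I'll ask whether a spell at 30°C is acceptable. Otherwise, my schedule starts with spotting dilutions of the lines and parent on 0, 0.5, 1, 2 and 3 mM at 22°C. Parent plates at 30°C will check my pouring. I'll photograph everything together, wait for stragglers and take the strongest dose that consistently leaves individual colonies.

Will that still cure? I can't assume so from qualitative work on a handful of strains. I'll passage the reporter through single colonies and compare its cured fraction, off drug, with untreated cells. Days without division won't count. If growth and curing never coincide, I'll use transient dominant-negative Hsp104.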